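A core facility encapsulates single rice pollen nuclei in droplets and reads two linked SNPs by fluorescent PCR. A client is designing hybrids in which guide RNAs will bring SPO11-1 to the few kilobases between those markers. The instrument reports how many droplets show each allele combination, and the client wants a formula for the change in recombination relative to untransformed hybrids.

Ordinarily one divides the two recombinant fractions, but this treats every nonparental droplet as a crossover. Miscalled alleles, or two nuclei with incomplete amplification, can produce the same signal.

For rare events, observed frequency ≈ true frequency + false frequency. Blended pollen from the two parents has a true frequency of zero, so processing it in the same run isolates the false term, which may be as large as the real one. Rearranging for each hybrid and dividing gives:

Fold change = (engineered − blend)/(untransformed − blend).

Each term is recombinants divided by genotyped nuclei. Subtraction leaves a small denominator, so carry all three sampling errors through and show the raw ratio too.

The true frequencies should differ only if the fusion works. Have the client build dCas9-SPO11-1 from the intron-containing gene and demonstrate restored seed set in a spo11-1 null against dCas9-only controls. A cDNA version can leave such rice sterile and should not be expected to add crossovers. Even functional fusions have a mixed record, so check any increase in the next generation.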